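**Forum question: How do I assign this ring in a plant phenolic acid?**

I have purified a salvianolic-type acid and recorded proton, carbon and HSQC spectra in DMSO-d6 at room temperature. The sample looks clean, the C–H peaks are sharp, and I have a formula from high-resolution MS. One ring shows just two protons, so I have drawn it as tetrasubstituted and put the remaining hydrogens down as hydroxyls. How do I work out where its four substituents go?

**Best answer**

First check that there are four. In these acids, aromatic and oxymethine signals can broaden into the baseline while their neighbours stay sharp, so your C–H count is only a lower bound. Their carbon and HSQC peaks can vanish too.

Add a few microlitres of D2O to the same tube, reacquire and recount. The hydroxyl peaks will disappear, but watch for peaks that appear, however broad. If signals are still missing, record HSQC and HMBC warm, starting near 328 K. Assign substitution once C–H plus exchangeable protons match your formula.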